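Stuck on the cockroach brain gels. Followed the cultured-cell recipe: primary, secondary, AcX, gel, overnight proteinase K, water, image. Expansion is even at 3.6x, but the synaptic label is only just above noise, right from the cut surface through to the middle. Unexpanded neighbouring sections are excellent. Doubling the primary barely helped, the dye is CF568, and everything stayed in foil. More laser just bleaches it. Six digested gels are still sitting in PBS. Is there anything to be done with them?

Yes, try staining them again with both primary and secondary. Most likely, proteinase K cut up the antibodies and unanchored dye washed away, then expansion diluted the remainder about 47-fold. Surviving epitopes and antibody fragments can still bind fresh antibody. Equally weak signal at the surface argues against poor penetration, and CF568 normally survives gelation well.

- Image one gel in PBS first. At roughly 2x, the label is about six times more concentrated than at 3.6x. If puncta merge, dilute the PBS for an intermediate size. Use a water objective, a pinhole around 1.5 Airy units and low power with averaging.
- Wash another in PBS and repeat the primary at its original concentration and duration. Wash, add secondary at 1:250 for two days at 4 °C, wash and expand. Not every epitope survives, so compare with pieces given no restain, secondary only and a wrong-species secondary, at matched settings.
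- Keep the rest dark at 4 °C in PBS with 0.02% azide.

If it works, restain the rest and make it routine. Otherwise, use a biotinylated secondary before AcX next time, then add fluorescent streptavidin after digestion and washing, at about 5 µg/ml overnight. Alternatively, replace proteinase K with hot SDS denaturation and stain afterwards, checking that the epitope survives and expansion stays even.

Run one section with fresh AcX, 0.1 mg/ml overnight, and image it before and after digestion. If that alone restores the signal, anchoring was the weak step.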